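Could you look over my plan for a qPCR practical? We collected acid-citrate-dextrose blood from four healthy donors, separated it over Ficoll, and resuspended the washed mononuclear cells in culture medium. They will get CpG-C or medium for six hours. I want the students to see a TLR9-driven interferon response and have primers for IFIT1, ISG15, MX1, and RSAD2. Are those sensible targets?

Yes, keep those four genes and predict that they will rise. The setting that would give me pause is a six-hour stimulation of diluted acid-citrate-dextrose whole blood. There, oligonucleotides such as CpG-C can give mainly IL-1/NF-κB inflammation with little interferon, although findings differ between labs and anyone using that format should pilot it. You are stimulating washed mononuclear cells, in which CpG-C is a well-established interferon inducer. The original collection tube is no reason to change that expectation.

Go ahead in the ordinary way. Plate equal cell numbers, add CpG-C at the supplier's recommended concentration, and keep a medium well for every donor. A recombinant IFN-α well makes a useful positive control for both the cells and the primers. Harvest RNA at six hours.

For each sample, subtract a stable reference gene's Ct from the target's Ct. Then subtract the corresponding value for that donor's medium well to obtain ΔΔCt. With efficient primers, fold induction is 2^(−ΔΔCt). Run one donor before the class to confirm the dose, and read a coordinated rise as the expected interferon response.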